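Read hastily, a low monocyte count after blood cells are labelled overnight with a perfluorocarbon imaging emulsion suggests that the label kills them. Yet viability can be normal. The missing cells may still be stuck to the discarded flask, or may have hidden the marker used to count them. Neither explanation is established.

Soil analysts face a related loss. After separating soil in a dense salt solution, they often rinse the mineral fraction, and organic carbon leaves in the washings. In both cases, an innocent-looking step may remove part of the very thing being measured.

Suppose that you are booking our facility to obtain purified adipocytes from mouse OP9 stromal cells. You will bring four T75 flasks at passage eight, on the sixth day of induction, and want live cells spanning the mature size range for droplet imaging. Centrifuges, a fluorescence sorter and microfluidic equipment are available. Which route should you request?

Every route produces waste, and if your cells preferentially enter it, the product will be both scant and skewed. With flotation, the pellet is the equivalent of that flask or those washings. Discard it and a good culture could look undifferentiated. Soil analysts can simply omit their rinse, but you need a separation, so you must find out where the cells go.

For reasons still unknown, some cultures give floating adipocytes, including C3H10T1/2 and mouse ear mesenchymal cells, while others do not. Your OP9 pellet should contain every stage, from about 7 to 40 µm. Please keep an unspun reference and inspect both pellet and upper fractions after a gentle spin. Any floating layer can be collected and washed.

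For pelleted adipocytes, request the micropillar array, since fluorescence sorting can lose about half the large cells even at 10 psi. Gaps of 42 µm with a one-fifteenth row shift give a cutoff near 19 µm. Calibrate with your cells, stir and filter the input, and spin gently afterwards to reverse the roughly fortyfold dilution.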